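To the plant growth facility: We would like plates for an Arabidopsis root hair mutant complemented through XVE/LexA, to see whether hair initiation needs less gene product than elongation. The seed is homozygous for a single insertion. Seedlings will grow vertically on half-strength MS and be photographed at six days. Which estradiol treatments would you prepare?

Segregation often muddies these experiments, but homozygous seed removes that concern. The harder part is separating two events along a scale on which neither has been placed. Unless a treatment lands after the first and before the second, they will seem inseparable, however different their needs.

Your informative plate is thus one bearing bulges but no long hairs, and it may be easy to miss. In moss, XVE rescue can move through successive states in twofold steps below 1 nM, although other lines need a thousand times more. That variation is unexplained, and we can only suspect similarly narrow windows in roots.

To check, we suggest a first batch at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Please don't judge rescue to have failed or peaked without that last plate. If it adds expression or hair growth, we will pour a series from 1 nM to 1 µM and narrow to twofold steps. Take your thresholds from the photographs, since RT-qPCR may not resolve weak induction.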